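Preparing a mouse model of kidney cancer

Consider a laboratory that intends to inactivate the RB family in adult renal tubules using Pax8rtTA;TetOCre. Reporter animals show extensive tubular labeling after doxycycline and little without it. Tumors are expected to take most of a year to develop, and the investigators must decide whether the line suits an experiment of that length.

Kidney sections cannot settle the question. Validation must cover organs the mutation could damage, as well as those expressing the promoter. This driver can recombine thymic epithelium without doxycycline, and RB family loss there can cause fatal overgrowth before slow tumors develop. Section thymi from treated and, crucially, never-treated reporters, stain for EpCAM, and divide labeled epithelial cells by total epithelial cells. Evidence for this leak is limited, making a local check important. If labeling appears, pilot the cancer genotype with and without induction, comparing breathing and thymus weight with Cre-negative littermates.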